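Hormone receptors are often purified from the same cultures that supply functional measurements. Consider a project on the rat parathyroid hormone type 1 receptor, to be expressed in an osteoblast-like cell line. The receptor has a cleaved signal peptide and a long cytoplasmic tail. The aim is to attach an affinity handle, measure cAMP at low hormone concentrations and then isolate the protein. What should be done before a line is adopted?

Most people would attach the handle to the tail and confirm that a large dose of hormone raises cAMP. That check cannot show whether sensitivity survives. In stable HEK293 lines, human A2A receptor with a bulky C-terminal protein G/streptavidin-binding peptide cassette reaches a comparable maximum and binds antagonist tightly. It nevertheless requires about 20 to 30 times more agonist than A2A tagged at the N-terminus.

Whether other receptors, tags or cells behave this way is not established. Nor should the N-terminal design recommended for A2A simply be copied here. A2A lacks a signal peptide, whereas a tag placed ahead of this receptor's signal peptide can be lost or disrupt targeting.

Test the intended fusion directly. Select tagged and untagged lines with similar surface expression, because receptor abundance influences potency. Measure complete hormone concentration-response curves in parallel and compare the half-maximal concentrations. An increase beyond the scatter between repeats and clones means the handle impairs signalling. Reject a construct that shows such an increase, and keep the tail fusion if potency is preserved.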